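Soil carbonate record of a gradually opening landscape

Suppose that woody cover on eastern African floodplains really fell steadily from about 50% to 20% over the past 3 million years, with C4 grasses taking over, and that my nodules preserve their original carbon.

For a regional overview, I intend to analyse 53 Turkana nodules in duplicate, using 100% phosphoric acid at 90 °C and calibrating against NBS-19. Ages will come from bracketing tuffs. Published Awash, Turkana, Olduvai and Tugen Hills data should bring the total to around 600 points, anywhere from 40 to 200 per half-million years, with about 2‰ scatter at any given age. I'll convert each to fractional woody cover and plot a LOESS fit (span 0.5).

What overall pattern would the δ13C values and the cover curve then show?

Let's start with what the conversion was built on: organic matter in modern tropical soils, where woody plants are C3 and open ground carries C4 grass. Lowland eastern Africa fits that well. We are measuring carbonate, though, so we must subtract the usual enrichment of about 14‰, which assumes that nodules grew deep enough for respired CO2 to dominate. Could atmospheric CO2 distort that? With low Plio-Pleistocene CO2 and ordinary deep nodules, we expect shifts of roughly 1‰ or less, against a vegetation signal near 4‰.

Next, could the smoother invent a shift? Even our thinnest half-million years has 40 points, so 2‰ scatter gives a standard error near 0.3‰, somewhat more if samples cluster by site. A span of 0.5 uses about 300 points per local fit. We might get slight bends at the ends or where the mix of basins changes, but smoothing won't create or hide a trend this large.

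So we should see a broad cloud of carbonate δ13C values rising from roughly −8‰ VPDB at 3 million years ago to roughly −4‰ today. The cover curve should fall fairly steadily from about 50% to about 20%, with individual points scattered roughly 15 percentage points either side.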